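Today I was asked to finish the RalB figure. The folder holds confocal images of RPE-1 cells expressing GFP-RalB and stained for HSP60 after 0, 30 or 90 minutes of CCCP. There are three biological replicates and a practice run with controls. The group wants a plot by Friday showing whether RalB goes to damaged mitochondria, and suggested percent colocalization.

I need to see where RalB lands before counting anything. After CCCP it tends to form dots next to mitochondria, which percent colocalization and intensity within HSP60 could both overlook. A local background ring would collect those dots and might make recruitment look negative.

So I'll begin with intensity traces at each time point. Matching peaks would let me keep colocalization. Any offset means the whole series gets a proximity score.

That takes median and top-hat filtering, two binary masks and a sliding box. With m HSP60 pixels, p RalB pixels and u pixels in either, each box gets min(m/p, p/m) × (m + p)/(2u). I'll average boxes holding both signals and compare replicate means. The practice run will set the box size.

Support for this score is slim, so I'll check threshold sensitivity, skipped boxes and actual distances against dots randomized locally, especially around the crowded nucleus. A rise means "accumulates nearby." Before calling a flat result negative, I need confirmation that the CCCP depolarized these cells.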